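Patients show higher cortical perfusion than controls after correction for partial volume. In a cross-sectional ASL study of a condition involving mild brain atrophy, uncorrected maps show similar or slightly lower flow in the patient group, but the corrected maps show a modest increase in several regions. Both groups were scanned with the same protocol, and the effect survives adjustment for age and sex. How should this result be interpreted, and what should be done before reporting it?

I'd treat the increase as possible overcorrection until it survives some checks. Corrected values estimate flow per unit of gray matter, so similar measured signal divided among less tissue comes out higher. That could be real, but underestimating patients' gray matter gives the same result, and adjusting for age and sex won't distinguish the two.

I'd work through these in order:

- Check segmentation first. Altered T1 contrast or head motion can make patients' cortex look thinner than it is, and underestimating gray matter by 5% inflates flow by roughly as much. Inspect the affected regions and repeat with a second segmentation tool.
- Look at registration and resolution. Tissue maps should match the ASL data's distortion and effective blur, particularly with 3D readouts. Voxels with little gray matter are unstable, so see whether the effect holds as you raise the minimum fraction from 10% to 30% and 50%.
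- Compare correction methods. Simple division by gray matter fraction is especially fragile, so try local regression or a spatial Bayesian method.
- Include CSF in the correction. These methods usually assume it has no difference signal, but some labeled water enters it and lingers. That signal gets credited to gray matter, so wider sulci could inflate patients' values more. How much this affects group comparisons is uncertain, so run the local regression with and without CSF fraction as a third column and see whether the difference shrinks.
- Examine vascular signal. Delayed arrival can leave bright label in arteries, so compare spatial coefficients of variation. Check hematocrit and medication too, since lower hematocrit inflates estimates that assume a fixed blood T1.

The quickest test is to compare uncorrected flow in voxels with high, matched gray matter fractions, and plot corrected flow against regional thickness within each group. An increase confined to the thinnest cortex is suspicious. For a stronger test, simulate identical tissue perfusion in everyone's anatomy, add realistic blur, noise, small segmentation errors and CSF signal at about 10% of gray matter's, and see whether your pipeline creates a group difference.

Report corrected and uncorrected results alongside gray matter volumes, with confidence intervals and control for multiple comparisons. If the effect holds, describe it as higher estimated perfusion per unit of remaining gray matter, which alone doesn't establish compensation. If it doesn't, report that the difference depends on the correction method.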